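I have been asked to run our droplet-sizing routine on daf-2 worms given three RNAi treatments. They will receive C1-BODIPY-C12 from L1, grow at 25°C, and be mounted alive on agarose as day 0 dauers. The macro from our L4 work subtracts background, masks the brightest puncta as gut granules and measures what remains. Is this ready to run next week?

The mask gives me pause. It decides identity from one property, and I would be using it at a stage it wasn't built for. A signature is only exclusive among the things that were present when somebody checked.

I remember that PCR primers supposedly specific to one diatom genus also amplify another genus in Arctic water, which pads the species list. My extra catch could be lipid droplets, entered as granules and then deleted. I would be sizing the leftovers and might miss a real RNAi effect.

Indeed, although granules are brightest in late non-dauer larvae, the bright spheres in fresh daf-2 dauers are mainly droplets, probably owing to fat laid down before arrest.

So it isn't ready. I'll switch off the mask and first image daf-2 beside daf-2; glo-4, which lacks gut granules, both 48 hours after the shift, with identical dye and settings. If the spheres persist, I'll size them as droplets. If they disappear, I'll use fixed staining.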